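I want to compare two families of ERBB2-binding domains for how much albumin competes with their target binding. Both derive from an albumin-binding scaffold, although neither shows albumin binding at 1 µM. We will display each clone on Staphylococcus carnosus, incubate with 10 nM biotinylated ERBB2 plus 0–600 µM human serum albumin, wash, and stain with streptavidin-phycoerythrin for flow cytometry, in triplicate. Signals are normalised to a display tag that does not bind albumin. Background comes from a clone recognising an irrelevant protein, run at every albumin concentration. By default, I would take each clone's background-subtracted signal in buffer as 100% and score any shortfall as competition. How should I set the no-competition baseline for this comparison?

The baseline should represent the signal a clone would give at each albumin concentration if albumin did not compete. Buffer supplies that value only if albumin has no other effect on specific binding.

The negative result at 1 µM does not exclude competition. A dissociation constant of 100 µM would give about 1% occupancy there but 86% at 600 µM, so the titration is informative. The tag corrects for display level, and free biotin carried by the albumin should be washed away before streptavidin is added.

The amount of available ERBB2 is less secure. At 10 nM, the ectodomain is present at roughly 1 µg/mL, or 100 ng in an illustrative 100 µL, which is comparable to what unblocked plastic can adsorb. Albumin can prevent that loss and raise the signal. Even if the buffer contains a blocker, 600 µM albumin is about 40 mg/mL, a 60,000-fold molar excess over target, at which crowding, viscosity or weak association with ERBB2 could shift binding in either direction.

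The irrelevant clone cannot reveal these effects because it has no specific ERBB2 signal to change. If albumin raised binding 1.4-fold while competition removed 30%, a clone would read 98% of its buffer value and appear unaffected. Nor must the error cancel between families, since nearly saturated clones respond little to available target while weaker binders respond almost proportionally.

The baseline therefore needs an ERBB2-binding reference from a scaffold with no albumin-binding ancestry, displayed with the same tag and run at every albumin concentration. Its occupancy at 10 nM should resemble that of the test clones, which means one reference per family if their affinities differ substantially.

After display normalisation and matched background subtraction, set each clone's 100% value to its own buffer signal multiplied by the reference's albumin-to-buffer signal ratio at that concentration. Score the shortfall from that adjusted value as competition.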